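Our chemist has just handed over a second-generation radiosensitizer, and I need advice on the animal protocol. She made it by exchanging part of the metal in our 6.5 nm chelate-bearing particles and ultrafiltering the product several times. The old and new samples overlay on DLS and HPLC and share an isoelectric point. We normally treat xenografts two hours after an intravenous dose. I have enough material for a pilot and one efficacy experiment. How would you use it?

DLS data are weighted by diameter to the sixth power, so they say little about the smallest particles in a sample. Those are the ones that processing may remove and that kidneys filter fastest. Around the 6–8 nm filtration limit, an unnoticed gain of 1–2 nm could leave much of your dose in the blood at two hours. Agreement in HPLC and isoelectric point does not exclude that.

Spend a little material on Taylor dispersion with ICP-MS detection, running old and new together. Resolve fragments from particles by fitting summed Gaussians. Take each component's mean elution time t and time variance σ², along with the capillary radius r, to obtain D = r²t/(24σ²). Its diameter follows as kT/(3πηD), using thermal energy kT and viscosity η.

Devote the pilot to pharmacokinetics regardless of that answer. Give the full treatment dose to xenografted mice, allowing three or more per generation at each of 1, 2, 4 and 24 hours and 7 days. Determine every metal in tumor, blood, liver, spleen, kidney and whatever else lies in the field. If the particles contain gadolinium, repeated MRI can fill in the curve, provided you account for loading per particle.

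Now plot tumor, blood and surrounding tissue together. Irradiate each generation once the last two have subsided while the tumor still holds plenty. Maximum tumor uptake may come too soon to spare healthy tissue. If blood is high at 4 hours and low at 24, look in between.

Before the efficacy experiment, see whether tissues preserve the injected metal ratio, which suggests stability but cannot confirm it. Increased liver accumulation calls for enzyme tests and histology. Should the generations need different delays, reserve material for groups with a shared delay, so that timing is not mistaken for better chemistry.

Experience with this effect is limited and its cause is unsettled, which is why your pilot must supply the number.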